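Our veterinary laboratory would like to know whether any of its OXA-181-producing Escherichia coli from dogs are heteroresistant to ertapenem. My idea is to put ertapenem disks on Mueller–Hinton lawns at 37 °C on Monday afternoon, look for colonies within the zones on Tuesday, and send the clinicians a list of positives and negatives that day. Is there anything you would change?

A zone forms where diffusing drug holds back visible growth, so surviving cells go unnoticed until they build colonies. With meropenem and Klebsiella pneumoniae making OXA-48 or OXA-181, colonies absent at 20 hours can appear by 40. Evidence is thinner for E. coli and for ertapenem, so treat this as a risk to check in your collection.

On Tuesday, send out susceptibility results from standard-time diameters. Photograph at 20 hours and list clear zones as undetermined. Incubate those plates, with a susceptible control, until hour 40 on Wednesday. Start over if the control develops in-zone growth.

Anything new is a presumptive positive. Even beside a spotless control, it might represent ordinary cells rebounding after the isolate consumed the drug, or a resistant minority. Confirm the species and compare ertapenem MICs with the parent promptly. Distinctly higher values favor heteroresistance, while matching values warrant only "late growth" until population analysis profiling.

If a representative set develops nothing new, you can reasonably resume overnight reads with these strains and materials. Until then, issue screen-negatives on Wednesday.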